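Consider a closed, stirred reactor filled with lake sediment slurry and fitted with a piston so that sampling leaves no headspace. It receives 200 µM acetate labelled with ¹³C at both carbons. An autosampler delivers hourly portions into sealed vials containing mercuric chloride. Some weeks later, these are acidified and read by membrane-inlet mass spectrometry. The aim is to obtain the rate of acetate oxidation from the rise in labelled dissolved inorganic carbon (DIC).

Define a vial's excess label as E = [DIC] × (measured ¹³C atom fraction − natural atom fraction). It has two possible sources: R, produced in the reactor, and V, produced in the vial. Thus E = R + V.

Fitting E directly against time assumes V = 0. Yet even heavily poisoned sediment samples can keep metabolising leftover acetate, and the spectrometer cannot distinguish the two sources.

Conservation of carbon supplies a constraint. If labelled acetate has fallen from S₀ to Sₜ at sampling, then R ≤ 2 × (S₀ − Sₜ). It follows that V ≥ E − 2 × (S₀ − Sₜ).

Sₜ must describe the moment of sampling, because acetate measured in the stored vial would include storage losses too. Therefore, immediately freeze an unpoisoned portion at −20 °C at every time point, including zero, and measure its labelled acetate. Wherever E − 2 × (S₀ − Sₜ) exceeds the combined measurement error, reject and report the vial. Fit the rest.

Since some acetate becomes biomass, R usually lies below its bound, and a small V can hide in the gap.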